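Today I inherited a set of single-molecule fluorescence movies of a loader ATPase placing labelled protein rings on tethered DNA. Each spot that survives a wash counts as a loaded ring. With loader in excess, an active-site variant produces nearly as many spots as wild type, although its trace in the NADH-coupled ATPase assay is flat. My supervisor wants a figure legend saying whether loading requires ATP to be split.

That coupled assay sees only released ADP. A loader that cleaves its ATP once and retains the products could give a flat trace and still deposit a ring, so these spots cannot show that cleavage is unnecessary. I'll mix excess variant with alpha-labelled ATP, rings and DNA, denature the whole reaction after the usual loading time, and measure ADP/(ADP + ATP) by thin-layer chromatography against wild-type and loader-free controls. That counts trapped ADP too. Meanwhile, my legend will say that repeated turnover appears unnecessary, with binding and one round of cleavage unresolved.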